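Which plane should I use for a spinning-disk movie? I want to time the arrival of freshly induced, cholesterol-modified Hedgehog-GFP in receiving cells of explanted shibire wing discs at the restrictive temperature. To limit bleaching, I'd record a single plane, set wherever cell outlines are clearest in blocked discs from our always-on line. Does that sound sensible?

That would probably park you basally, beneath much of your signal. With Dynamin blocked in larvae, always-on Hedgehog-GFP builds up on basal membranes. Protein induced with the block shows no such visible buildup and turns up mainly in apical and basolateral puncta.

Start induction and the block with one temperature shift, and take sections about every 0.5 µm through the disc. Explants could behave differently, so compare several from each line under identical conditions, alongside uninduced and unblocked controls. Save light by taking fewer time points, and record whole stacks.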